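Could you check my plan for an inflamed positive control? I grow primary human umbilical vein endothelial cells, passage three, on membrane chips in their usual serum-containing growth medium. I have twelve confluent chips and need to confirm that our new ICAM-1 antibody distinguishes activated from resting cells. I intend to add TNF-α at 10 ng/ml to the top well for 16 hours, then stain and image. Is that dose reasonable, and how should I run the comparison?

Your dose is reasonable, so go ahead. Customary ng/ml doses become a problem when serum-free, stem-cell-derived brain endothelium receives TNF-α, IL-1β and IFN-γ together, since those layers can lose cells at just 50 to 100 pg/ml each. You have umbilical vein cells in serum, for which overnight TNF-α at 10 ng/ml is a well-established activating treatment. You do not need a picogram dose series.

1. Assign five chips to TNF-α and five to vehicle. Reserve the other two for an isotype control, one under each treatment.
2. Dilute a fresh cytokine aliquot to 10 ng/ml in warm, complete medium. Add an equal volume of the cytokine's diluent to the control medium.
3. Confirm confluence by phase contrast, then replace the medium in the top wells. Give every bottom channel fresh, cytokine-free medium.
4. Incubate for 16 hours in a humidified dish so that the small volumes do not evaporate, and take your routine look at the cells afterward.
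5. Stain all chips together, following the antibody supplier's fixation and dilution instructions. Omit permeabilization if you want surface ICAM-1, and include a nuclear stain.
6. Set the exposure on a stimulated chip so that nothing saturates. Keep those settings and image the same positions on every membrane.
7. Subtract the background and average the fields within each chip. Divide each chip's value by the mean of the same-day vehicle chips, treating the chip as your replicate.

Stimulated cells should be clearly brighter than resting cells, while both isotype controls should stay dim. If so, the antibody does what you need. If the difference is weak, check the antibody dilution and the activity of your TNF-α stock first.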